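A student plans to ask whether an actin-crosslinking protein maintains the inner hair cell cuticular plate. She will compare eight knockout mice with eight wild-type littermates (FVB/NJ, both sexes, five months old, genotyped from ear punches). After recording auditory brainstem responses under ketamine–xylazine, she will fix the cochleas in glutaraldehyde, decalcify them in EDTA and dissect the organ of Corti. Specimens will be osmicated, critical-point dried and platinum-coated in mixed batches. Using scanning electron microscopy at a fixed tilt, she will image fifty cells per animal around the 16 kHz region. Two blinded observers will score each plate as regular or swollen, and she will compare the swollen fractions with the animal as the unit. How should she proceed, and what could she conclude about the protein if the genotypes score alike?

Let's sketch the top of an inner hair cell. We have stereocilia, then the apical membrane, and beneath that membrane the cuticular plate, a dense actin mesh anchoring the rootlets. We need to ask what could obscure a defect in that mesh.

Could the healthy plates already look swollen? Reasoning only raises that possibility. It has been found experimentally in FVB/NJ mice, on a narrow base of evidence, that normal plates become enlarged and knobbed by about four months. Hers are five months old.

Her controls would not untangle this. Littermates match the age, but if their plates already count as swollen, diseased plates simply join the same category. Blinded observers can agree perfectly on that score, mixed batches and fixed tilt only even out preparation and viewing, and brainstem responses can stay good despite swelling. Alike scores therefore cannot show that the protein is dispensable.

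We need to see beneath the bulge. She should scan one cochlea from each of the sixteen mice and section the other radially at 16 kHz for transmission electron microscopy. Normal older plates remain uniformly dense, whereas damaged ones may be broken up or pushed to the cell border.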